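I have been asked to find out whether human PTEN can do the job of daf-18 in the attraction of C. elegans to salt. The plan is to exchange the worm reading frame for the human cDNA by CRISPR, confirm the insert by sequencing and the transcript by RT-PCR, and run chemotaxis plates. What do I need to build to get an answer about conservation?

I need to settle what surrounds the cDNA. Between the daf-18 promoter and its own 3′ UTR, PTEN can behave like a deletion despite a correct insert and full-length mRNA. Both my checks could pass, and I would wrongly conclude that the function is not conserved.

The same cDNA rescues at least partly, at single copy, in this order: native promoter, GFP::T2A, in-frame PTEN with a stop codon, unc-54 3′ UTR, and a loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP. The cassette stays in. Which feature makes the difference is unknown, so I should take them all.

I will cut just after the start codon, with roughly 500 bp arms flanking the worm reading frame. The same guide and arms, without PTEN, give me a matched null.

Wild type, null and knock-in will run on the same day, with 100–200 adults per plate for 40 minutes on overnight gradients from 50 mM NaCl plugs. Each plate is one replicate, scored from zone counts as (salt − control)/(salt + control). I will order the complete layout and judge conservation from that strain.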